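When you scale a physiologically based pharmacokinetic model of an oral drug to children, choosing how a liver enzyme matures (its ontogeny) can also change the gut without your noticing. In Simcyp v20, the Salem liver CYP3A4 profile comes by default with a maturing intestinal curve. The Upreti profile comes with no intestinal ontogeny, so the gut stays flat at the adult level. For oral tacrolimus in children with kidney transplants, default Upreti overpredicts total exposure (AUC) about twofold, most in younger children. Switching liver profiles and keeping the other defaults changes two organs at once, so a poor fit cannot be assigned to the liver alone.

The gut setting matters because, when the gut wall metabolises most of a dose, oral exposure varies almost inversely with gut enzyme activity. The Upreti curve rises above adult levels in early childhood. In the tacrolimus model, changing only the gut from flat to Upreti lowers predicted exposure and removes most of the AUC bias and its trend with age. Young children may really have more gut enzyme, but the few protein measurements point the other way. The extra enzyme may instead be compensating for another model error, such as in hepatic clearance.

Whichever is true, set intestinal ontogeny explicitly and treat it as a separate factor. When using Upreti for oral tacrolimus, copy the liver CYP3A4 ontogeny parameters into the gut. The fix is partial: on average, peaks remain roughly 40% too high, and troughs go from too high to roughly a fifth too low, which matters if troughs guide dosing.

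Results differ between labs, so check this in your own model. Hold the Upreti liver curve fixed, run it with flat and then Upreti gut ontogeny, and compare predicted AUC, peak and trough with observed paediatric values across age.

The benefit is known for kidney recipients aged about 3 to 18 who are not high metabolisers by CYP3A5 genotype. It isn't established for other drugs, other transplants, younger children or high metabolisers, and other software versions may pair the curves differently. The gut default matters little for intravenous dosing or drugs with little gut metabolism.

For oral drugs with extensive gut CYP3A4 metabolism, choose the gut curve yourself and keep it the same when comparing liver profiles. For tacrolimus with Upreti, start with Upreti in both organs and expect troughs to be predicted somewhat low.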